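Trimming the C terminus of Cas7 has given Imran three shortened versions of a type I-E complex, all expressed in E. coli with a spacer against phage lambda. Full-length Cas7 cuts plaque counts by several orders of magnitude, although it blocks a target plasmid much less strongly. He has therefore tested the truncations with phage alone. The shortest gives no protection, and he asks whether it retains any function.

**1. Does the parent's larger effect make phage the more sensitive test?** Not necessarily. Plaques can miss weakened interference that still hinders plasmid establishment, although few variants have been compared.

**2. Which experiment answers Imran?** He should transform pre-induced cells with target, escape-mutant and empty plasmids, using at least three batches alongside parent and no-spacer strains.

**3. How is it scored?** Compute log10(empty/target colonies per microgram) and subtract the no-spacer score. A reproducible positive score with normal escape transformation means activity. Call activity undetectable only if the confidence interval includes zero and excludes roughly 0.5, a provisional margin.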